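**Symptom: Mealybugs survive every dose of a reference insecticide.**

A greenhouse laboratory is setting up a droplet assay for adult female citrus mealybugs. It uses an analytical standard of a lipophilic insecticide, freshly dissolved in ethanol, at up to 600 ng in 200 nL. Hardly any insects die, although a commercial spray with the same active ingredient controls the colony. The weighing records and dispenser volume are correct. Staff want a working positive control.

**Likely cause**

The standard may be dissolving without being delivered. Commercial products usually contain adjuvants that the pure ingredient lacks. With solvent alone, contact potency can be understated by a factor of ten or more, probably through poor spreading and uptake on the waxy body. A fresh standard would behave the same way, and a larger dose would leave the cause unidentified.

**Remedy**

1. Add 0.01% Tween-80 to the vehicle before altering the solvent or dose. Make a 1% (v/v) stock from 100 µL of Tween-80 brought to 10 mL with absolute ethanol. Bring 0.5 mL of this to 50 mL with ethanol.
2. Dissolve the standard in this vehicle. Divide dose in ng by droplet volume in nL to get mg/mL, which here is 600/200, or 3 mg/mL.
3. Make four successive threefold dilutions with the same vehicle. Plain ethanol would dilute the surfactant along with the insecticide.
4. Apply 200 nL per insect, using about ten insects per dose in each of three cohorts. Controls receive ethanol with 0.01% Tween-80.
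5. Alongside these, run the same doses in plain ethanol with a plain ethanol control.
6. Score at 24 hours, and again later if the ingredient acts slowly. Confirm that each vehicle kills fewer than 10%.
7. Correct each series using (T − C)/(1 − C), where T and C are the proportions dead in the treatment and its own control. Fit the curve and record the vehicle beside the LD50.

**Reading the outcome**

A response confined to the Tween-80 series identifies formulation as the limitation. If both series stay flat, try other adjuvants or solvents, higher doses, synergists or injection.

This remedy rests on limited evidence, mainly from psyllids. The paired series and controls will show whether it helps in mealybugs and whether they tolerate it.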